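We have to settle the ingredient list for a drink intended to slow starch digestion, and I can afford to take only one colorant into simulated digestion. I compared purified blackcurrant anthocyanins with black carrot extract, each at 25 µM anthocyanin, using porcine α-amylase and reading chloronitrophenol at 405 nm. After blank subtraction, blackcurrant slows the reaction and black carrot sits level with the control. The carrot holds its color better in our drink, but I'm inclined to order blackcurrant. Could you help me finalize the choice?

Picking the lower absorbance slope would normally settle this, but it could wrongly eliminate the carrot. Black carrot material can boost the apparent chloronitrophenol signal enough to hide inhibition, and enzyme-free blanks leave that error in place. Hold the order until you have compared reaction heat.

1. Verify both anthocyanin concentrations, and include commercial cyanidin-3-glucoside with the same enzyme, substrate and pH. Labs get mixed results with black carrot, so your lot needs its own check.
2. Load an isothermal titration calorimeter with about 1 mM substrate at 37 °C, alone or with each candidate at 100 µM.
3. Inject amylase once, to about 5 nM, adjusting the amount so that all runs finish. Follow baseline-corrected power P(t) back to baseline.
4. Integrate to get running heat Q(t) and final heat Qtot, which should resemble the control's. For initial substrate S0, plot v = S0 × P(t)/Qtot against S = S0 × (1 − Q(t)/Qtot). Lower curves mean stronger inhibition.
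5. Repeat at 25 µM. If the carrot inhibits there only by calorimetry, choose using the calorimetric ranking. Blackcurrant may still win.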